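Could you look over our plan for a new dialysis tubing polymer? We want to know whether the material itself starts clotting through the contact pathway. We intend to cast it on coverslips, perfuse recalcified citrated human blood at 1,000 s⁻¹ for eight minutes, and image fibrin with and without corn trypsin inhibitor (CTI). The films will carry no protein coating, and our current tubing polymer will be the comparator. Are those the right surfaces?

Yes, they are. Surface choice needs more thought when the aim is to test a factor XIIa (FXIIa) inhibitor. In human blood under your flow conditions, CTI removes more fibrin, in absolute terms, on collagen plus tissue factor (TF) than on collagen alone, which barely clots. Results differ between labs, so someone testing an inhibitor should check that locally and, unless contradicted, make collagen/TF a primary surface.

Your question, however, is what the polymer does by itself. Adding TF would introduce a second trigger, and you could no longer attribute the fibrin to the material.

Draw each donor's blood into citrate with and without 40 µg/mL CTI, so that the blocker is present from collection. Recalcify and perfuse both samples over each polymer in duplicate, keeping handling times equal. Report untreated fibrin and the absolute drop with CTI, and compare the two materials within each donor. More CTI-sensitive fibrin on the new polymer points to stronger contact activation. Go ahead with the TF-free films as planned.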